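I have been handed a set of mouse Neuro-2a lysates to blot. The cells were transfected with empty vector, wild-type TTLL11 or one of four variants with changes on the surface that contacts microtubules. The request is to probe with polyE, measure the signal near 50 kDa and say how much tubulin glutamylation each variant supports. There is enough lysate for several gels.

These variants should still have working catalytic sites, so they could modify other proteins, and polyE detects glutamate chains on any protein. In HEK293T cells, TTLL11 modifies an unidentified substrate that runs between α- and β-tubulin and stays glutamylated when microtubule binding is impaired. That evidence is qualitative, so I must establish the pattern in Neuro-2a myself. If the band is present, one wide box would flatter my variants, and subtracting empty vector would not remove a signal that TTLL11 creates.

I will add catalytically dead E441G and binding-defective I594W, load within the linear range, and use a gel that separates the tubulins. Above all, I will locate α and β with their own antibodies on the same membrane, since the first polyE band below α need not be β. Anything between them gets a separate box.

If β responds well here, I will calculate R as β polyE over total tubulin and report (R_variant − R_empty)/(R_wild-type − R_empty) at comparable enzyme expression. Should I594W resemble wild type, I will recheck my band assignments.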